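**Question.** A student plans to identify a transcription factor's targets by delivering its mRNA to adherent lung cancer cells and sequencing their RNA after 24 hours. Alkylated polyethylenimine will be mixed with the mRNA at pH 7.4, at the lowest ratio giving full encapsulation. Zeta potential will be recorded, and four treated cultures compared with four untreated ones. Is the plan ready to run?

**Model answer.** The amount of carrier is set by binding alone, although dispersal can demand more. Undersupplied particles may merge into bodies that probably sink onto a monolayer, boosting the effective dose and its toxicity.

Here that would give impressive expression of the factor together with injury responses, which could be misreported as its targets. The plan isn't ready.

Minimal ratios of such polymers can aggregate and be harsher than polymer-rich ones, and neither full encapsulation nor a reading above +40 mV rules this out. The student should measure diameter and viability at the planned ratio and at two, four and eight times it. An aggregating mixture should be remade at pH 5.4 with the same composition, beside buffer-only and polymer-only controls, to see whether size and toxicity fall together. Sequencing should use a dispersed, well-tolerated preparation, with a matched control mRNA.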